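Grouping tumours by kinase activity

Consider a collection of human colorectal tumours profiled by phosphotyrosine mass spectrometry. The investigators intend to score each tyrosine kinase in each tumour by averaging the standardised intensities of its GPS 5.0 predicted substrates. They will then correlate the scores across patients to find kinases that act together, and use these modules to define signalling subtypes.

Two scores averaged over largely the same sites will correlate whether or not the kinases cooperate. The substrate sets must therefore be examined before any clustering. Choosing the strictest threshold is a poor safeguard, because GPS 5.0 tyrosine sets overlap more as stringency increases. The overlap joins distantly related kinases and can easily pass for pathway crosstalk.

Build sets of known phosphotyrosines at false-positive rates of 15%, 9% and 4%. For each pair, calculate J = shared sites / sites in either set. Count the kinases having any J of roughly 0.5 or more, and adopt the threshold that minimises this count while covering enough sites. Expect 15% to be the best starting point. Merge kinases that still overlap strongly into one feature, and only then derive modules and subtypes.

One unproven explanation is that different models give their highest scores to the same heavily studied sites. Such bias is suggested if sites listed in more databases receive more kinase assignments. Repeat the selection for each predictor and kinase class, since NetworKIN, PhosphoPICK and the GPS serine/threonine models generally separate better when tightened.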